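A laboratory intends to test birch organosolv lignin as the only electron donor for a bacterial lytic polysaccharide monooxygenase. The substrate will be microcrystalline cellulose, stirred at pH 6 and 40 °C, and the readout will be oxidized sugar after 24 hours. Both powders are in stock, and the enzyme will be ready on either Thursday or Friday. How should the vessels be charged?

An uncertain start date means that some ingredients could sit warm and wet until the last arrives. Materials that have not been stabilized can alter during such an interval, so the intended process begins on something different. Thawed, unfixed human brain shows this during slow metal staining: in a warm bath it digests itself, probably before the stain gets in, and fewer neurons are seen.

Here the waiting material would be the slurry of lignin and cellulose. With wheat-straw lignin and a fungal enzyme, a day's wait at 50 °C can cut the oxidized sugar yield although nothing is taken out. No mechanism is established, and reports conflict. For birch lignin at 40 °C, a loss is therefore only a suspicion, but it could get a serviceable donor dismissed.

Charge each vessel with fresh lignin, cellulose, buffer and enzyme together, starting at about 10 mg/mL lignin. If the enzyme is late, leave the powders dry and postpone everything. Avoid prewashing the lignin, and do not assume that chilling a slurry protects it. Before allowing advance mixing, compare replicate vessels held for the longest likely delay with fresh ones, using equal reaction times. Permit it only if the held vessels give about as much blank-corrected product, or more.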